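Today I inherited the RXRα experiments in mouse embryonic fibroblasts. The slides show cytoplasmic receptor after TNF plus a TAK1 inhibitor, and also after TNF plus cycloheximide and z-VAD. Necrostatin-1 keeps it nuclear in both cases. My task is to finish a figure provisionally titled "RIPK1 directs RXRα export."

That title outruns the slides. Necrostatin-1 could keep all sorts of proteins nuclear simply by keeping the cells alive. I'll check that RXRβ is nuclear at rest, then stain both receptors under each cocktail, with matched labeling and fixation times before the cells burst. For each receptor I'll compare the cytoplasmic share of total signal with untreated wells. RXRα leaving alone would show selectivity over RXRβ, while both leaving would undercut a claim of RXRα-specific control. The cocktails may well give different answers, so neither can stand in for the other.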